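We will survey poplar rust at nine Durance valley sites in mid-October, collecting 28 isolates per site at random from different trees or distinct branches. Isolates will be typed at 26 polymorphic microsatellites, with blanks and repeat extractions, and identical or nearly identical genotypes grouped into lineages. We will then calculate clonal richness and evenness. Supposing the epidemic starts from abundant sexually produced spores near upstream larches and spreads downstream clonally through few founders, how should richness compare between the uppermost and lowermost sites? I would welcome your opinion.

Clonal richness and evenness are most straightforward in diploid organisms where each sample is one individual, clonal descendants keep their genotype, and sex produces distinguishable new ones. The question is whether poplar rust has those properties.

Its uredinial stage is dikaryotic, carrying two haploid nuclei. These pass together into each asexual spore, so a clone behaves like a stable diploid for microsatellite typing. Sexual reproduction on larch creates new combinations, and 26 polymorphic loci should separate even close relatives. Merging nearly identical genotypes could erase real diversity only if distinct sexual offspring commonly differed at just one or two alleles. That is unlikely with this many markers in an outcrossing population, so grouping should mainly absorb mutations and scoring errors.

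The method also assumes one genotype per isolate. Heavily infected October leaves can carry several, and mixtures could masquerade as new lineages. However, a single pustule normally arises from one infection, and mixtures usually reveal themselves through extra alleles across loci. With ordinary single-pustule isolation, these should be too rare to fill in a strong gradient.

Finally, by mid-October the upstream sites will also have undergone many asexual cycles. This would erase the contrast only if a few clones took over there or abundant immigration diversified the lower valley. With numerous sexual founders upstream and the stipulated few downstream, neither is likely, and sampling separate trees or branches limits repeated collection of one local infection.

Richness should therefore be clearly higher at the uppermost site. With R = (G − 1)/(N − 1), nearly all 28 upstream isolates should represent distinct lineages, giving roughly 0.9–1. The lowermost site should show repeated lineages and substantially lower richness; ten lineages, for illustration, would give 0.33. Evenness will probably also fall as a few clones dominate, although the decline need not be smooth across all nine sites.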